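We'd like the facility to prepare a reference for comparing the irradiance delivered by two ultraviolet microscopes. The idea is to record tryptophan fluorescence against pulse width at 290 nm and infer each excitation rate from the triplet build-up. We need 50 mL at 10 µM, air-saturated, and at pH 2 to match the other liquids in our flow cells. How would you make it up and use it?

A reference like this depends on the light driving just one process in the interval being fitted. If it also moves molecules between chemical forms of different brightness, at a comparable rate, the apparent response mixes two effects and no longer measures the light in the way you assume.

At pH 2, tryptophan has such a second process, probably the conversion of weakly emitting cations to brighter zwitterions. It works against the triplet's dimming. You would infer too low an excitation rate, and the error needn't be proportionally the same on both microscopes.

How we set the pH therefore matters. With HCl alone, the signal rises from about 0.5 to 10 µs and can swamp the triplet relaxation. We would include 40 mM HEPES, which all but removes the rise even so far from its customary pH, apparently because protons then exchange too fast to interfere.

We'll dissolve 0.477 g in about 40 mL of water, add 0.5 mL of 1 mM tryptophan, titrate to pH 2 with HCl and make up to 50 mL. Use that one batch on both instruments, at about 1% duty cycle and several power settings.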